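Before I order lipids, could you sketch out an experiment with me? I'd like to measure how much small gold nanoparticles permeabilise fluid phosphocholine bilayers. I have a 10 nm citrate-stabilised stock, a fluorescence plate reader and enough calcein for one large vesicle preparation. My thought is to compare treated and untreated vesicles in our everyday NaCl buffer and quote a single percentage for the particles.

Plan on two percentages, one with NaCl and one without. These particles rapidly release dye from such vesicles when NaCl is present, yet gold alone and salt alone each release very little. Your untreated sample would look reassuring while concealing that the effect needs both.

Load the vesicles with 50 mM calcein in 3 mM citrate at pH 6.5. Remove the outside dye on a gel filtration column run in 500 mM sucrose with 3 mM citrate, so that the stock starts free of NaCl.

The essential step is to share that preparation between sucrose medium and your saline, matching both to the measured internal osmolarity. Give each medium three wells with gold and three without, starting at 250 μM lipid.

Excite at 494 nm and record at 514 nm. Finish with 10% (v/v) Triton X-100, taking the maximum after 30 minutes. Subtract each medium's untreated signal from its treated signal and express the difference as a percentage of that maximum.

Expect the sucrose value to be near zero, and quote it beside the saline value with both buffer compositions.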